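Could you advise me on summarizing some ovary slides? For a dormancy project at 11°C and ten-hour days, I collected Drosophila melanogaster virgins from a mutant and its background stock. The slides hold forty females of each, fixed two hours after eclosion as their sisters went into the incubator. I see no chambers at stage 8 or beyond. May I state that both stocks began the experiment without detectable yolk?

Yes, you may. An absence of yolk needs careful timing once females have spent weeks in the cold, because incidence rises, dips around the third week and climbs again. Yours were fixed before any chilling, at an age when yolk is normally absent, and your claim concerns only that moment.

Report zero of forty for each stock, along with the age at fixation and the stage 8 criterion. If you want an uncertainty, the approximate 95% upper bound is 3/n, or 7.5%. This statement needs no further sampling dates.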